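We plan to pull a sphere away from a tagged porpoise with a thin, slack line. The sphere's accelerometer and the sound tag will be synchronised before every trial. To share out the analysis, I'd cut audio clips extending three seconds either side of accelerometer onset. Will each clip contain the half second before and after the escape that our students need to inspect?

Clock drift is the obvious worry, but synchronising every trial takes care of it. Your marker does come from a sensor that can register motion before the animal has a cue. Line tightening and sphere rotation hardly affect the echo and probably go unnoticed, so acceleration can precede the reversal in echo range by about 100 ms. That matters when the marker becomes zero for a latency of similar size.

You are only using it to locate a six-second clip. An escape arriving a tenth of a second after the marker still leaves more than two seconds spare at either end of the students' window. Go ahead and cut the clips around accelerometer onset.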